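Under the microscope, the stained nerve branches on an ageing mutant fly's flight muscle may be longer than in youth, although the fly can barely fly. The stain outlines membrane whether or not its synapses are intact. Only staining for synaptic proteins shows the deterioration.

A small designed protein can be similarly deceptive. It may stay folded in great heat and still bind its target weakly, possibly because its helices hold the binding site in the wrong position. Designers therefore choose by measured binding. The mechanisms differ, but each easy observation leaves a further requirement untested.

**Exercise**

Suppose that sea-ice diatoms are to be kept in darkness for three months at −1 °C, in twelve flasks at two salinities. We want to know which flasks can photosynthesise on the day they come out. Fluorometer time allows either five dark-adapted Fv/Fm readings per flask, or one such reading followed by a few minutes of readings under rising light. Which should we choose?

**Solution**

The first design measures a precondition very precisely. Fv/Fm tells us about the photosystem II that still fluoresces, as the outline tells us about the nerve and heat resistance about the fold. Electron flow under illumination is the further requirement. Any error will favour calling idle flasks active, and repeated readings cannot expose it.

Glacier ice algae can retain an Fv/Fm of about 0.5, typical of active populations, after long incubation has left no measurable electron transport. In these diatoms that is only a suspicion, which the second design will settle. Dark-adapt consistently for at least five minutes, then run this rapid light curve over a range that saturates fresh diatoms, since they may need far less light than glacier algae. Call a flask active only if transport is measurable. Where the curve is missing, report only that variable fluorescence persists.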